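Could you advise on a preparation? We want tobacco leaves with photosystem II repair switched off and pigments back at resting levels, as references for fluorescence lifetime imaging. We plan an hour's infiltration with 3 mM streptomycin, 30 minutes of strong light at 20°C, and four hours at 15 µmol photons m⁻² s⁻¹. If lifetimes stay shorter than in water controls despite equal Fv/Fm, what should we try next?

Your reference relies on a drug stopping one recovery process while another carries on normally. Where processes are linked, a blocker can reach both, and its known target takes the blame for everything. Cardiac researchers risk similarly misplaced blame with JNJ303, which prolongs zebrafish action potentials while scarcely blocking its supposed channel, probably by acting somewhere else.

For you, the other process is the return of zeaxanthin to violaxanthin. Retained zeaxanthin can shorten fluorescence lifetimes, so you could end up recording a pigment effect as the signature of unrepaired centres.

Streptomycin slows that epoxidation even after mild stress, when Fv/Fm gives no warning. The enzyme's nuclear origin doesn't settle the matter, because the effect appears indirect and may stem from the repair block itself. Before adjusting the microscope, run HPLC on both groups before exposure, at its end and across recovery. Calculate 100 × (Z + 0.5A)/(V + A + Z), using zeaxanthin, antheraxanthin and violaxanthin. You can try a longer recovery, keeping the dim light that the enzyme needs, but accept leaves as references only if that value has returned to its resting level.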